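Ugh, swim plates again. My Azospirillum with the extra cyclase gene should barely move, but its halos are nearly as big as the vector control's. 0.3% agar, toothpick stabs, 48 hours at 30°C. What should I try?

My first suspicion is that the cells making the halo have lost the plasmid or stopped expressing the cyclase. Swim plates select strongly for anything that moves, and 48 hours gives escapers time to catch up.

The quickest test uses the plates you already have. Streak from the halo's edge and centre onto nonselective agar, patch colonies onto antibiotic, and retest a few resistant ones for swimming. These are the possibilities, in the order I'd consider them:

- If edge cells are sensitive, the plasmid is being lost. Start from fresh transconjugants and include antibiotic in the soft agar, adding it at about 50°C.
- If edge cells are resistant but outswim those from the centre, you probably have insert mutations or suppressors. Sequence the plasmid, and switch to an inducible promoter if it keeps happening.
- If everything is resistant and swims alike, expression may be too low. Put any inducer in both the preculture and the plates, and check the promoter and ribosome binding site. Blot for the protein if it's tagged.
- If the protein is there, it may be inactive, since many cyclases need a signal. A constitutively active one such as PleD* makes a good positive control.

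For the next run, pour 25 mL plates the same day and test three independent clones, each sharing a plate with the vector control. Replace the toothpick with 2 µL of log-phase culture at matched OD, pipetted into the agar. Incubate upright in a humid box and measure at 16, 24, 36 and 48 hours. A late start or lopsided flares suggests escapers, while a steady, round halo suggests a weak effect throughout the population.

Alongside that, spot the strains on Congo red and look at liquid cultures under the microscope. If the cyclase strain is redder and clumpier but still swims, the enzyme is probably working and mainly affects adhesion. In that case, use a crystal violet biofilm assay as your readout, and confirm the c-di-GMP increase by LC-MS.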